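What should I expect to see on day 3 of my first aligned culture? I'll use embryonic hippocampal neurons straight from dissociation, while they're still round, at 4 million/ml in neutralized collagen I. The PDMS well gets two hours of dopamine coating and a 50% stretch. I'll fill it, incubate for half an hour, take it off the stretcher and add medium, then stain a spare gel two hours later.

The outcome turns on whether the movement comes before or after the change from liquid to solid. Short, loose fibres can swivel when their surroundings are compressed. An interlocked mesh crumples instead, and probably presses on whatever it encloses.

Your collagen will be a mesh by the time it leaves the stretcher, so expect a wrinkled surface and buckled fibrils. The spare gel should look mostly alive, but on day 3 you'll find few survivors and little outgrowth. Being round doesn't protect these neurons, although exactly what kills them is unsettled. With such a reassuring first stain, you might well blame your medium.

To get living, aligned neurons, take the well off the stretcher while the collagen is only beginning to form fibrils. Fill it with ice-cold mixture, leave it on the bench for about five minutes, release, and then incubate for 30 minutes at 37 °C. You needn't reduce the stretch. Don't let the wait drift towards 15 minutes, which can align fibrils but isn't known to spare cells. Stain your spare on day 3, alongside an unstretched gel, and expect surviving neurons with neurites running perpendicular to the stretch.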